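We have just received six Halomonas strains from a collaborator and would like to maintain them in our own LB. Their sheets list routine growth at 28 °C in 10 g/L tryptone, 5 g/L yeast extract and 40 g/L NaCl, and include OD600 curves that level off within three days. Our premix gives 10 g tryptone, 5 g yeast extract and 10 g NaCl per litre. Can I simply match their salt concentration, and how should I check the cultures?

Add 30 g NaCl per litre to your premix, giving the listed total of 40 g, and use that for all six. A recommended salt level becomes unreliable when the base medium changes, as when Halomonas moves from Marine Broth into LB and often needs more NaCl. Your collaborator's recipe is already LB, with the same tryptone and yeast extract as yours, so their concentration carries over and no salt screen is needed.

Revive the strains in this medium at 28 °C. Frozen stocks can start slowly, so allow up to 14 days before declaring one lost. From the grown precultures, set up replicate wells at OD600 0.05, blank against the same sterile medium, and read until the curves level off. Obtain growth rates by fitting ln(OD600) against time over at least two hours of exponential growth.

Compare your curves with those supplied, remembering that absolute OD600 differs between instruments. Once each strain has grown through another subculture, enter it in your records as maintained in LB with 4% total NaCl.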